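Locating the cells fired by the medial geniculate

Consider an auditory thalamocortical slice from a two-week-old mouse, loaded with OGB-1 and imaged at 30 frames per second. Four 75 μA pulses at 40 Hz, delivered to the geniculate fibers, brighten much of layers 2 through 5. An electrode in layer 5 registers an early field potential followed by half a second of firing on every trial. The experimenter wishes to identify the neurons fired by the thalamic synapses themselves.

The prolonged firing is an UP state, a network burst that accounts for most of the fluorescence. Weakening the stimulus seldom isolates direct responders, because they often drop out before the burst does. This ordering is not firmly established and should be checked with an intensity series.

The remedy is to hold 75 μA and introduce ACSF containing about 4 mM CaCl₂ and 4.2 mM MgCl₂, free of sulfate and phosphate. Two conditions must then be met: UP states disappear, and the early field potential stays the same. Should bursts persist, find a lower current that still evokes them reliably in normal ACSF but not in high divalents.

Build the map in high divalents from at least nine averaged, burst-free trials, requiring ΔF/F above three baseline standard deviations across roughly 130 ms. Few cells will remain, particularly in layers 2/3, and the raised spike threshold may hide some targets. Afterward, demonstrate washout, patch a subset for latency below 10 ms and jitter below 1 ms, and unmask antidromic responses with CNQX plus APV.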